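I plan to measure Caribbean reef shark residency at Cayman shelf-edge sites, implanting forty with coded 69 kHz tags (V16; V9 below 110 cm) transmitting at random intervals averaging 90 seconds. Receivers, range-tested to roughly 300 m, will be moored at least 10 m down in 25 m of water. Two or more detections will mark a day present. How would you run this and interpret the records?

Let's follow a transmission from the shark to our residency figure. First, the tag has to fire while the animal is in range. A central crossing covers about 600 m, which at a rough cruising speed of 0.5 to 1 m per second takes ten to twenty minutes, or about seven to thirteen transmissions. Even a pass 250 m from the receiver gives roughly four to seven. We need only two detections all day, so the gaps will mainly lose grazing or unusually fast passes. They should cost us few days for a resident shark.

Next, the sound has to arrive and be decoded. Reef structure, weather and overlapping transmissions remove some signals, although random intervals make persistent collisions unlikely unless many sharks gather together. The V9 is generally quieter than the V16, so we should confirm that the 300 m applies to it too. Modest losses barely affect a daily score, but a much shorter range would matter when comparing small and large sharks. Fixed reference tags will show how reception varies.

Finally, detections become days. Requiring two removes most false codes, while a dead shark or shed tag usually reveals itself through an unbroken record at one receiver. A flat battery could resemble departure, so we end each animal's monitoring period at its tag's expected life, which will generally be shorter for V9s.

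We can run this as planned, keeping receiver positions fixed, downloading regularly and excluding outages, stationary tags and the first few days after surgery. For each shark, we divide days present by days monitored, both by site and across the array, and compare sizes over common periods. High values sustained across seasons show residency at those sites. Blank days mean that the shark was not detected near our receivers, and need not mean that it left Cayman.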